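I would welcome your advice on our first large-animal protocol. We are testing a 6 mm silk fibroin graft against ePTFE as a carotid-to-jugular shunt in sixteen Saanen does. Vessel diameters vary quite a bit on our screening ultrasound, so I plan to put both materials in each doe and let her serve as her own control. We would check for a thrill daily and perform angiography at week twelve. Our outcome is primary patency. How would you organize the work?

The most important decision is to leave one jugular alone in every doe. Pairing would handle your variation in vessel size, but engineered grafts and ePTFE both tend to cause stenosis where they join the vein. When that happens on both sides, which can take only four weeks or so, the remaining veins may fail to drain the head. You could be euthanizing does for cerebral edema while their grafts are still open.

Randomly assign eight does to silk and eight to ePTFE, with four left and four right implants in each group. A sham procedure opposite is acceptable. Run an unpaired power calculation, and either add animals or describe the work as feasibility. Expect that grafted veins may still stenose.

Should you be obliged to operate bilaterally, write in neurological humane endpoints and hold the main cohort until a few does are beyond the first month. Enroll your target divided by the fraction expected to finish. Assuming two thirds for now, sixteen pairs takes twenty-four does.

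Add weekly ultrasound of the graft and of each jugular, since a thrill does not show that the head is draining. Narrowing in both veins threatens the brain before it threatens your endpoint. Have the veterinarian see that doe promptly and recheck her more often, even if she seems well. Teach caretakers to raise an immediate alarm for head swelling, dullness, head pressing, incoordination, loss of vision or seizures.

For failed grafts, obtain histology of the venous anastomosis and downstream vein, as apparent thrombosis may be neointimal hyperplasia. Collect the brain after any premature death. Keep all implants in the patency denominator, because omitting stenosis casualties exaggerates success.

This advice is precautionary and rests on little evidence, with inconsistent results across groups. Review your first does' vein images and outcomes to see whether it applies, and adjust the loss allowance accordingly.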